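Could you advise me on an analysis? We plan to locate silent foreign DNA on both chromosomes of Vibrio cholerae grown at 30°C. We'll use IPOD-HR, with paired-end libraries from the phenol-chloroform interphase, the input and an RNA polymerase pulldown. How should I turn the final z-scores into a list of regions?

Your measurement passes through a solvent separation from which you keep just one part. Molecules that we group under one name needn't travel together, and those that go elsewhere seem scarce. Lipid chemists meet this when they wash fat out of watery methanol with hexane: phospholipids stay, but some of the ceramides they wanted leave with the fat.

Your mixed group is protein-bound DNA. If you equate binding with high recovery, you could get a convincing list that lacks much of the silencer's territory.

Which complexes go missing has to be learned for each organism. In yours, AT-rich acquired regions overlapping H-NS sites often form long negative stretches, probably through different partitioning, whereas positive domains are GC-richer and favour metabolic genes. Call both signs. As a starting point, seed where the median over at least 1,024 bp of the 512 bp smoothed track exceeds the 256 bp track's 90th percentile, then repeat on negated scores with fresh thresholds. Require low polymerase occupancy, and confirm each negative domain in IPOD versus input before subtraction, which can manufacture dips at busy genes.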